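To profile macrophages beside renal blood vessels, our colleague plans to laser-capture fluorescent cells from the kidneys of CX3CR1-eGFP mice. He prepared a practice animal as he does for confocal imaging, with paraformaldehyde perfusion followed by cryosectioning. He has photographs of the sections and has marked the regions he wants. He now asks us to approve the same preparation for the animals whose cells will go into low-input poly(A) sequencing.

The preparation suits imaging, but fixation reduces RNA yield and quality, and a few hundred cells leave little to spare. Simply omitting it usually leaves eGFP dim. He should first try unfixed, sucrose-treated tissue, which in brain keeps bright cells identifiable through dehydration and permits an RNA integrity number (RIN) above 8. That experience comes from one laboratory, and kidney, with its strong autofluorescence, needs its own pilot. The first two steps matter most.

1. Perfuse 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of fixative-free 20% sucrose in PBS.
2. Submerge the kidney in 30% sucrose in PBS overnight, preferably at 4 °C.
3. Freeze in isopentane at −40 °C, then store at −80 °C for one day to six months.
4. Section at 8 µm and −25 °C onto glass. Hold slides at −80 °C for no more than two days.
5. Transfer them directly into 70% ethanol, then 95%, 100% and fresh 100%, allowing one minute per bath.
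6. Clear in two changes of xylene, five minutes apiece.
7. Vacuum-dry for at least an hour. Finish capturing within three hours of removal, with humidity controlled.
8. Locate cells at 20× and use an infrared spot near 7.5 µm, tuning power and pulses for every slide.
9. Lyse the cells after each session and freeze the lysate.
10. Combine about 400 cells per sample for column extraction and ultra-low-input poly(A) libraries. No crosslink reversal is needed.

The pilot passes if cells are recognizable when completely dry and the uncaptured tissue gives a good RIN. Only failure would justify returning to fixation or trying rapid immunolabelling.

After sequencing, he should compare housekeeping-normalized markers with whole kidney, including monocyte markers because the reporter labels those cells too. Adjacent tissue will contribute some RNA, so important genes require confirmation by in situ hybridization.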